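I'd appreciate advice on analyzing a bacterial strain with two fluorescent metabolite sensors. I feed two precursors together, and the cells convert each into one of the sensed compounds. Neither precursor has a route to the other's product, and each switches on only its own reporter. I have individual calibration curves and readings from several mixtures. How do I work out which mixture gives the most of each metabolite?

A ranking read straight from those curves could mistake a stronger sensor response for more metabolite. A co-substrate that gives no signal itself may still amplify the true precursor's signal by changing uptake, regulation or physiology. Your controls never put the two together.

1. Pick doses below saturation in the final strain, and monitor growth.
2. Most importantly, measure no addition, A, B, and A plus B in the same run, with biological replicates.
3. Using mean per-cell fluorescence from A's sensor, find E = (F_AB − F_B)/(F_A − F_none). Swap the letters for B's sensor. A value of 1 fits independence, while a reliably larger one signals enhancement.
4. If E departs from 1, lower the co-substrate progressively, since small doses can remain active. Retest with only the affected reporter.
5. Knock out the suspected connecting enzyme, even if its product cannot become the ligand. Repeat the four treatments and rebuild both calibrations.
6. Confirm your ranking by HPLC or LC-MS.

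The evidence for this behavior is narrow, so your pair may prove independent or even inhibitory.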